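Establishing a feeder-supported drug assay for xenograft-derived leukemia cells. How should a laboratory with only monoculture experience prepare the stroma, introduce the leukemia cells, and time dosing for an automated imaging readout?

I'd use hTERT-immortalized bone marrow mesenchymal stromal cells (MSCs), seeding stroma on day 0, adding leukemia on day 1, dosing on day 2 and imaging on day 5. Primary MSCs are an alternative for samples that survive poorly, although donors vary.

Expand mycoplasma-free MSCs in their usual serum-containing medium and bank one passage. Adding leukemia cells in fresh medium can detach the stroma into uncountable clumps, and conditioned medium appears to reduce this. Three days before thawing the leukemia cells, rinse spare, 70% confluent MSC dishes with PBS and switch them to serum-free AIM-V.

Seed about 2,500 washed MSCs per well in 30 µL of fresh AIM-V in black, clear-bottom 384-well plates, filling the perimeter with PBS. Irradiation is usually unnecessary because growth slows without serum.

Thaw the xenograft cells, aiming for over 80% viability, and check human CD45, depleting mouse cells if substantial. Collect and centrifuge the conditioned medium. Gently add 20,000 to 25,000 leukemia cells in 15 µL of this supernatant, leaving the existing medium and keeping tips off the monolayer. These conditions suit ALL, while AML often needs cytokines such as SCF, FLT3 ligand and IL-3.

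After 24 hours, check for holes and clumps, then add drugs in 5 µL, keeping DMSO constant at 0.1%. Include vehicle, 1 µM staurosporine and drug-treated feeder-only wells. At 72 hours, add a live-cell stain such as CyQUANT Direct without washing, since blasts dislodge easily. Image at 10x, separating small, bright leukemia nuclei from larger, paler stromal ones.

Start with a drug-free pilot at three leukemia densities, confirming that the layer holds at these volumes and checking counts against flow cytometry. Count spare wells on dosing day too, so you can distinguish killing from growth arrest.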